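Why would several simulations agree on the wrong answer? My reading on cyclic peptides says that runs sharing a protocol can all be trapped in one shape, unable to twist out of it. What I take from this is that repeats reveal nothing about the settings they have in common.

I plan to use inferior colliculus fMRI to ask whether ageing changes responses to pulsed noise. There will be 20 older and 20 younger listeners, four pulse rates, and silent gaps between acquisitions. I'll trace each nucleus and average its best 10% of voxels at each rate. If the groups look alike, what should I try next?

My forty listeners resemble those runs: all get one extraction recipe, whose influence never enters the error bars. I could abandon a real age effect, or add listeners and grow too sure of its absence.

That is conjecture for ageing. For tinnitus, thin evidence shows that an increase with hand tracings and the top 10% can go away with a common template and fixed voxels. The outline appears chiefly responsible and can move patients more than controls, though nobody knows why.

I'll therefore declare my primary analysis and its alternatives before scanning. I'll trace blind to age, swap in a template with the selection rule unchanged, then repeat both using one F-selected voxel set across rates. Peptide modellers can pool protocols, but I need all four estimates reported separately. If an age effect appears under only one outline, I'll describe it as dependent on the method.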